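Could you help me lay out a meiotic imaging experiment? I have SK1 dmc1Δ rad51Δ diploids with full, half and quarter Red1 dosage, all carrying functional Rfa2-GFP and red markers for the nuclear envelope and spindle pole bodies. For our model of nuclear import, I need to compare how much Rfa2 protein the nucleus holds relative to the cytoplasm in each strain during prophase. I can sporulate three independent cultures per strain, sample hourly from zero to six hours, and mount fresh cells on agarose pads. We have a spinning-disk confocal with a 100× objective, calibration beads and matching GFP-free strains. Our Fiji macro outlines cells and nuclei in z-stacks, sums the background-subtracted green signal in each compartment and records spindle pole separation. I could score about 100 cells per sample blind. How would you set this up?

Your setup suits this comparison, because summed fluorescence reports how much Rfa2 a compartment holds whether it is diffuse or gathered in foci. Without Dmc1 and Rad51, resected breaks persist, and their single-stranded DNA may bind much of the cell's RPA. Lowering Red1 should reduce break formation and hence that demand. Bound Rfa2 still belongs in the total you want, although a higher ratio could reflect retention on DNA and would not by itself show faster import.

Reduced Red1 may also weaken the arrest, letting some cells leave prophase by the later samples. Your spindle pole measurements already identify those cells, and hourly sampling will show whether strains differ mainly in timing. Fresh mounts avoid cumulative bleaching and prolonged oxygen shortage under the coverslip. If the nucleus draws down the cytoplasmic pool, autofluorescence will become a large part of the denominator, but your GFP-free strains let you subtract it and see where detection ends.

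The remaining risk is the camera's range. Late foci could be far brighter than anything at time zero, so an exposure chosen on early cells or faint cytoplasm could clip them and flatten the differences between strains. I cannot tell whether your camera would reach that point, but it is easily avoided.

Run the three cultures per strain hourly as proposed, with one culture of each strain in every session and the GFP-free strains sporulated alongside. Set the exposure beforehand on six-hour, full-Red1 cells so that the brightest foci reach about two-thirds of saturation, then hold it fixed, using the beads to compare sessions. Collect whole-cell stacks, score 100 cells blind, and compare those with unseparated spindle poles at each time. For each culture, divide the summed nuclear signal by the summed cytoplasmic signal, and plot the time courses with cultures as your replicates.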